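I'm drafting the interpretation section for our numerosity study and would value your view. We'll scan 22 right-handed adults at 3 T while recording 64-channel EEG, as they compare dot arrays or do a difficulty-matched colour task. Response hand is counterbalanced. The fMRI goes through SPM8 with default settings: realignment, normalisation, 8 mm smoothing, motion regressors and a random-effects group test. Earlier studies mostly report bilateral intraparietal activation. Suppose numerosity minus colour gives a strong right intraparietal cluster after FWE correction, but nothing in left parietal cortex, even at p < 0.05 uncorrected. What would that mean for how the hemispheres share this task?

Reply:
A right-hemisphere bias for approximate number is plausible, but your hypothetical result is more extreme than a bias. With a strong effect on one side and mostly bilateral findings before you, having nothing anywhere in left parietal cortex at such a lenient threshold is odd. Even noise usually leaves a few patches.

Response hand is an unlikely explanation because it is counterbalanced. Limited power with 22 participants could easily keep a left cluster below FWE correction, but would less readily erase every uncorrected trace. The colour task could recruit left parietal cortex as much as numerosity does, cancelling it in the subtraction. That remains possible, although it would mean shared involvement, and matching difficulty removes one obvious reason for colour to drive the region harder.

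The explanation I would pursue first is that those voxels were never tested. By default, SPM8 excludes voxels whose intensity falls below 80% of its global mean estimate, and the group analysis keeps only voxels present in every participant. EEG electrodes, gel and particularly bundled leads can reduce signal in underlying cortex, sometimes asymmetrically. A dim patch in just one person can therefore remove that region for all 22, and on a thresholded overlay the hole looks exactly like inactivity, however far you relax the p value. Smoothing softens small dropouts but may not rescue a broad one.

I would draw no conclusion about the hemispheres until you have overlaid the group mask.img on the left intraparietal sulcus. If there is a hole, trace it to the individual masks and, where usable signal remains, refit with a lower masking threshold and an explicit brain mask. Once coverage is established, compare contrast estimates directly between independently defined left and right intraparietal regions. Masking is a substantial risk here, though I cannot say it is the cause. Only a reliable difference in that comparison would support writing that numerosity, relative to colour, favours the right hemisphere.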